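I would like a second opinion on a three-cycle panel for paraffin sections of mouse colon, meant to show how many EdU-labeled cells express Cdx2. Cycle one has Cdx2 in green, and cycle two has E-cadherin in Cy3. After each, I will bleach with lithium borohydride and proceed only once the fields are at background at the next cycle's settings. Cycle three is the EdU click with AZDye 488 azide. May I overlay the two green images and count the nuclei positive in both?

You may, and the schedule needs no changes.

Sharing green causes trouble when the click comes before the antibody. In mouse intestinal paraffin sections, two rounds of borohydride leave AZDye 488 on EdU shining, and a green marker applied afterward can seem to be present in every labeled nucleus. Your click is the last staining step. When you photograph Cdx2, the EdU has no dye on it, and when you photograph EdU, you will already have seen that Cdx2 is dark. Each green image therefore shows one label. The earlier bleaches will not prevent detection either, because the click works on borohydride-treated tissue.

Register the cycles on your nuclear counterstain and use one set of nuclear outlines throughout. Use E-cadherin to define the epithelium, take Cdx2 intensity from cycle one, and take EdU intensity from cycle three. Threshold each against its own negative control.

Run the three cycles as written, and score nuclei that pass both thresholds as Cdx2-expressing cells that made DNA during the pulse.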